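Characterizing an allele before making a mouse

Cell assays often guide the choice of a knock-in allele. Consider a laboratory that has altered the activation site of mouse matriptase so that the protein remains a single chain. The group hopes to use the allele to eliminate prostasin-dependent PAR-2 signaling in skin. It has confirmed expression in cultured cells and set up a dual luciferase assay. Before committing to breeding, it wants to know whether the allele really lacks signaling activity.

The answer depends chiefly on how prostasin is supplied. Uncleavable matriptase can appear inert when soluble prostasin is added to the medium, even as wildtype responds. With active prostasin anchored in the same cells, it can signal at roughly the wildtype level. The soluble format could thus lead the group to mistake a functional allele for a null.

Cotransfect HEK293 cells in 24-well plates with 100 ng apiece of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 ng of serum response element reporter and 20 ng of Renilla. Replace the medium at 18 and 48 hours, then serum-starve overnight. Test the candidate, wildtype, catalytically dead and absent matriptase against active, inactive and absent prostasin. Express each firefly/Renilla ratio relative to the corresponding wells lacking matriptase. A signal that needs both catalytic sites means the allele retains function.

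Evidence for the difference between formats is narrow, coming from one overexpressed mutant. With new constructs, run both formats side by side and include R614Q with anchored prostasin as a reference.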